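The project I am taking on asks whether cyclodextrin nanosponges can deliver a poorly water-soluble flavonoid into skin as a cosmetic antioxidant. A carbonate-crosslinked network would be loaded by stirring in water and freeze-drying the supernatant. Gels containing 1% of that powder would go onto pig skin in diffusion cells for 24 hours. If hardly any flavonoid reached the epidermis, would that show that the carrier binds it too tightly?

That reading assumes a full carrier, yet the filling is done from a liquid that dissolves almost none of the payload. Solid hosts probably admit only dissolved molecules. They can therefore emerge nearly empty from the very solvent in which binding is strongest, and an empty carrier can look just like one that won't let go.

Our water step would supply little flavonoid, and any loaded sediment would be thrown out. Since the gel is dosed by powder weight, the skin would receive a very small amount. I might blame retention and start redesigning a polymer that was simply underfilled.

I need a known, useful drug content first. Steeping nanosponge in concentrated ethanolic drug and filtering it off can give about ten times the aqueous route's loading, though this rests on very few materials. I'll test our network for stickiness in absolute ethanol, then combine 5 mg/mL carrier with 10 mg/mL dissolved flavonoid for 48 hours, away from light. The filtered solid gets three days at 25 °C, as do controls from water and 50% ethanol. For the assay, I'll sonicate 20 mg in 10 mL of ethyl acetate for an hour and stir overnight. Then I'll check the richest powder for surface crystals and dose the gels by measured flavonoid.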